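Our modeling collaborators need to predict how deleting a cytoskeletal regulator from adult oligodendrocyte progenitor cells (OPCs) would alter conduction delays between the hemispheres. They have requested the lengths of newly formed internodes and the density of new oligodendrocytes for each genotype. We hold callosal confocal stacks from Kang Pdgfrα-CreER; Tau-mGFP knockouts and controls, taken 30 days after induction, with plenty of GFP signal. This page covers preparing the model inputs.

1. Hold back measurements from these stacks. Despite its specificity with Rosa26-YFP, Kang can produce widespread, seemingly nonspecific Tau-mGFP labeling, so a green segment need not be a new internode. Evidence is sparse, so check whether individual lineage cells can be distinguished. Repeating with fewer tamoxifen doses is unlikely to help.

2. Obtain lengths from Rivers Pdgfrα-CreERT2; Tau-mGFP mice, which label a subset of OPCs and their progeny. Validate cell resolution first by GFP and PDGFRα staining at days 7 and 30, with vehicle and Cre-negative controls.

3. Measure only cells bearing internodes, after confirming equal labeled OPC fractions across genotypes. Progenitor processes would corrupt the length distribution.

4. Assess deletion separately from GFP. Rivers reaches about half of OPCs, and undeleted cells could shrink the predicted difference.

5. Take new oligodendrocyte densities from Kang mice without Tau-mGFP, where deletion is more complete. Start EdU drinking water (0.2 mg/mL) on day 7, continue for about 24 days, verify that almost every OPC is labeled, and count EdU-positive, CC1-positive cells.

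6. Send each input with its driver and deletion estimate, because the predicted delays inherit those limits.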